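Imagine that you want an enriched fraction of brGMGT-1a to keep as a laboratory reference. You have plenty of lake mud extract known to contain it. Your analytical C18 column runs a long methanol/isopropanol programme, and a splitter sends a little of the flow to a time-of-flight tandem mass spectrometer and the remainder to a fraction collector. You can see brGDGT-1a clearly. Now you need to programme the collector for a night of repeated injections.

A rushed collection could leave you with a labelled vial that lacks your lipid. If you collect a few minutes before brGDGT-1a, because that works for bridged isoprenoids and their partners, your target will probably go to waste. This branched molecule tends to come out on the heels of brGDGT-1a, in two peaks lagging by something like 0.4 and 0.7 minutes.

Make a scouting injection first, since those figures are not established across columns and gradients. Follow 1022.010 and 1019.994 over the entire run, paying closest attention to the sixty seconds after the brGDGT-1a maximum. Take MS/MS spectra wherever the lighter ion peaks. You want the compounds that resist losing a full alkyl chain, because otherwise you may spend the night collecting brGDGT-1b, which weighs the same.

Then collect narrow slices across both confirmed peaks, allowing for the travel time to the collector. Reanalyse the slices before pooling them. With the compounds this close together, you should expect some brGDGT-1a in the vial as well.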